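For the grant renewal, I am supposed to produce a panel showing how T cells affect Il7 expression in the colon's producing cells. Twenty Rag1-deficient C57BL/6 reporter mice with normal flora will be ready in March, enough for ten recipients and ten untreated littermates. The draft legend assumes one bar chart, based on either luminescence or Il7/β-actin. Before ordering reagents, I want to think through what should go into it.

One bar chart won't do. In these hosts, transfer thins the colon wall and reduces epithelial proliferation. Reporter light goes down while Il7/β-actin goes modestly up, so I could write opposite legends depending on the machine I booked. One gives total output and the other a ratio, and neither gives expression per cell.

Other labs' results are mixed, and the divergence hasn't been established in the same animals at the same time. My priority is therefore to check both readouts in every mouse at a shared endpoint.

First, I'll give the recipients 5×10^6 wild-type T cells, counting CD4+ and CD8+ together. I'll harvest both groups at ten weeks, within the eight-to-twelve-week window.

Second, I'll image each excised colon under identical conditions and cut matching segments for histology and RNA. I'll run Il7 against β-actin and two additional validated references.

Third, I'll take six to eight wall thickness measurements per mouse and score the Ki67-positive fraction in five to six crypts. That is a workable description of the epithelium, though it isn't a producer count.

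I'll fix my interpretation rules now. If the rise appears only with β-actin, I drop that reference. If light and mRNA diverge, I keep both. If they agree, I report agreement and make no per-cell inference. Anything within mouse-to-mouse scatter is inconclusive.

The dimming is likely due to loss of IL-7-producing epithelium, but I can't write that as fact. The mRNA rise is unresolved. T cells might consume IL-7 and release its gene from repression, shorter crypts might enrich for Il7-rich cells, or β-actin might shift. Receptor-deficient hosts wouldn't decide it, as they lack both the signaling and the overgrowth.

For the per-cell question, I'll propose nascent Il7 RNA in matched, sorted producers, plus fold change in light divided by fold change in producer number, describing both as unvalidated first attempts. The renewal gets three panels: light, relative mRNA and epithelial measurements.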